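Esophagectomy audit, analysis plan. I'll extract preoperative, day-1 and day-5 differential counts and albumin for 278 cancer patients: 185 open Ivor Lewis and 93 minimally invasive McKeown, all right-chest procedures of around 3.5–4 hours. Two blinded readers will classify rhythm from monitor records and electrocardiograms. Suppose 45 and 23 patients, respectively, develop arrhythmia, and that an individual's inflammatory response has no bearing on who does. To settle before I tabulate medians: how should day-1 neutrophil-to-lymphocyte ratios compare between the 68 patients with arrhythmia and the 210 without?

Consider what a neutrophil experiences in one of these patients. Within minutes of incision, catecholamines sweep it off the vessel wall into the circulation. Over the following hours, cortisol and cytokines prolong its life and bring reinforcements from the marrow, while lymphocytes leave the blood for the tissues. The next morning both populations are still responding, and a routine wait in the sample tube barely changes their counts. The ratio will therefore be high in nearly everyone.

That neutrophil may well receive stronger signals after an open operation, so pooling could mislead if the arrhythmia group contained disproportionately many open cases. Here, though, arrhythmia occurs in 45 of 185 open cases (24.3%) and 23 of 93 minimally invasive cases (24.7%). Open surgery accounts for 45 of the 68 patients with arrhythmia (66.2%) and 140 of the 210 without (66.7%). Even a large inflammatory difference between operations would have almost no effect through an imbalance of half a percentage point.

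The cells could also respond to the arrhythmia itself, since an episode with haemodynamic compromise would bring another surge of stress hormones. To move the group median appreciably, that would have to happen before the day-1 draw in a substantial share of the 68, and add noticeably to an already large surgical response. Postoperative atrial fibrillation usually peaks around days 2 to 3, so most of these cells will have been counted before it starts. This matters more for your day-5 values.

On your assumption, the day-1 ratios should be about the same in the two groups, with both well above preoperative values, broadly overlapping distributions and medians that differ only by sampling variation. Go ahead and tabulate the pooled medians and interquartile ranges, showing the operation mix alongside so that readers can see it is balanced.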